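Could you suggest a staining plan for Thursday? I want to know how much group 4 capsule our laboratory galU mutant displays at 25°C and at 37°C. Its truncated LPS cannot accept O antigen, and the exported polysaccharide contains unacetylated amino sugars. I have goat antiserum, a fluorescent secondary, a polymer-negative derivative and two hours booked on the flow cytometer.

Start on Wednesday, because these cells should be fixed before any wash. Spin each culture gently once, resuspend at 2 × 10^7 cells/mL in PBS containing 0.5% formalin, and rock overnight at room temperature. Wash and stain on Thursday.

Keeping cells alive to spare the amino sugars is tempting, but it can give faint, inconsistent signals. Those amines probably let formaldehyde tie down capsule that would otherwise detach, and antiserum can still bind.

Support comes from a single polymer, so include live aliquots. Keep fixation if staining becomes brighter and steadier while your negative derivative remains dark.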